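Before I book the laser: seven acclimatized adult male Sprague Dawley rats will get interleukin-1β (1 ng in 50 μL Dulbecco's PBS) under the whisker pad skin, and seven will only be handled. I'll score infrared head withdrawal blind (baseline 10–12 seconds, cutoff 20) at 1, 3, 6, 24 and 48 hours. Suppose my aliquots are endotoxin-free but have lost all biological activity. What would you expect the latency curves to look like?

With inactive, endotoxin-free protein, I'm really comparing a small PBS injection with handling. Radiant heat withdrawal was developed on hairless paw skin, and relies on consistent heat absorption, a steady starting temperature and an animal free to move. The whisker pad is furred, but that is true in both groups, and a 10–12 second baseline tells me heat is reaching the nociceptors, with room for latency to shift either way. A fluid bleb could alter heating, although 50 μL should reach tissue temperature within minutes and largely disperse by one hour.

Could the puncture or distension sensitize the pad? The handled rats don't control for that. To mimic cytokine hyperalgesia, though, it would have to take seconds off the latency for hours. From one fine needle and an isotonic, neutral solution, I'd expect brief irritation that has mostly faded before the first reading.

So I'd expect two essentially flat, overlapping curves at about 10–12 seconds from 1 through 48 hours. The injected rats might dip slightly at one hour, probably within ordinary scatter, but I wouldn't expect the sustained fall and recovery that active interleukin-1β should produce.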